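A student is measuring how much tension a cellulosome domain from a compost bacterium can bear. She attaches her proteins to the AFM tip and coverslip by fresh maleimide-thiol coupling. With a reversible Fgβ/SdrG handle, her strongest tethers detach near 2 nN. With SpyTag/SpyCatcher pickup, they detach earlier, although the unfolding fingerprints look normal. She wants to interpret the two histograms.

**How does each detachment force arise?**

It records whichever link fails first, anchors included. Reversible pickup loads surviving anchors repeatedly, whereas covalent pickup breaks each tether on its first pull.

**Why might the covalent tethers fail earlier?**

Stretching encourages hydrolysis of the maleimide-thiol ring, leaving a stronger linkage. Reused anchors have probably gained that strength, while fresh ones remain closed and weaker. Blaming SpyCatcher overlooks this history.

**How can she check this unproven explanation?**

She can pre-hydrolyze both anchors and repeat with the same construct and loading rate. Higher forces would support it.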